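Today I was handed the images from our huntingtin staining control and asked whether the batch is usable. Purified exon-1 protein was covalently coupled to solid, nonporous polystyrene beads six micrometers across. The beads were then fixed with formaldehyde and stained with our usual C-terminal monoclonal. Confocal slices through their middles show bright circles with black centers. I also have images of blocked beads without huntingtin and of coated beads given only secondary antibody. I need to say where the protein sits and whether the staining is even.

Do the black centers need explaining? In a cellular huntingtin inclusion they would. Protein can extend all the way through one of those, and a clone that marks only the outside may leave dark an interior that another clone labels. There I would add an antibody to a different epitope before interpreting the shape.

These objects, though, are solid plastic, and the protein was attached afterward. It could only have coupled to the surface. There is no huntingtin inside for any clone to find, so a circle is just what a slice through a coated sphere should look like. A second antibody would tell me nothing about the center.

I will do the ordinary check. I will take each bead's widest slice, exclude clumps and saturated images, subtract background, and measure intensity around the circumference. Then I will compare the signal with both negative controls and look at variation within and between beads. If the circles are continuous, consistent and well above the controls, I will record even surface labeling and pass the batch.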